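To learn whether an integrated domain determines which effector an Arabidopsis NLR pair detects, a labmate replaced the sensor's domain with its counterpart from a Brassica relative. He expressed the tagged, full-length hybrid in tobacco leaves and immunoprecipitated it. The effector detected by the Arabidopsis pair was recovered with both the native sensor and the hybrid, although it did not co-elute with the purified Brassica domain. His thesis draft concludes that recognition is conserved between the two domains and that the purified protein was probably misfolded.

An effector reaches the beads by associating with any region of the tagged sensor, or with something bound to it. Because the hybrid is still mostly Arabidopsis protein, its band may owe nothing to the Brassica domain. Both of his observations could be correct, and neither establishes conservation or misfolding.

He should build a sensor lacking the domain, joining the sequences on either side, as any swap experiment should from the outset. He should then precipitate the native, hybrid and deleted sensors in parallel at similar effector levels, adding the Brassica receptor's effector if it is known.

The claim about recognition must rest on a response. He should coexpress each sensor with its partner NLR and the effector, then score cell death against no-partner and no-effector controls. If the hybrid responds, recognition is retained. If only the native sensor responds and the deletion still gives a band, the association is unproductive and occurs elsewhere.

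Such association is known mainly from a couple of rice receptors, so it remains a hypothesis here until he runs those lanes.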